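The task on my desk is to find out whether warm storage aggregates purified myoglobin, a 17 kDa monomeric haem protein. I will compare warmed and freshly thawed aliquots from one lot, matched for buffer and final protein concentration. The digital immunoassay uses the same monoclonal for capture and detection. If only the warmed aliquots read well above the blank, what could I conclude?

Evaporation could concentrate a warmed sample, but matching the final concentrations takes care of that.

The assay equates multiple copies of an epitope with aggregation, so I should ask whether the undamaged protein has multiple copies too. Normal p53 does, and its dimers and tetramers probably account for the high plasma controls in assays of this design.

That problem requires a native oligomer, however, and myoglobin is a monomer. Once the bead occupies its single epitope, the detector has nowhere to bind.

I could conclude that warming produced assemblies of two or more myoglobin molecules, although I would not know their size. I will keep the same-antibody pair and report the rise as aggregation.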